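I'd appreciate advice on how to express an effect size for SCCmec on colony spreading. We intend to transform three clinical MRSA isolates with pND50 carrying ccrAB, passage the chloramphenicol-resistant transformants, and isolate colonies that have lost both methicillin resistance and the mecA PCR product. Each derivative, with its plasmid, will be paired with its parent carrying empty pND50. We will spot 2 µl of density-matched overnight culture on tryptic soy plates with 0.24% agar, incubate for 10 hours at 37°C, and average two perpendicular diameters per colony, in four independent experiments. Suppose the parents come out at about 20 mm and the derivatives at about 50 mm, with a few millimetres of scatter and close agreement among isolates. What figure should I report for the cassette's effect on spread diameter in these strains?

Besides losing the cassette, each derivative differs from its parent in carrying plasmid-borne ccrAB. Could the recombinases themselves increase spreading? They act at specific attachment sequences and have no evident route to boosting surfactant production. Any expression burden would more likely shrink colonies, whereas explaining this result requires a 30 mm gain. Curing the plasmid would check this, but a substantial contribution is unlikely.

The vector backbone and chloramphenicol selection are shared within each pair, as are the agar, inoculum density and incubation, so their effects should largely cancel. Passaging could introduce agr mutations, but these usually reduce spreading, and unrelated mutations would hardly produce the same large increase in three isolates. Loss of both resistance and mecA after ccrAB expression fits cassette excision well.

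The paired comparison therefore supports reporting that SCCmec reduces spread diameter by about 30 mm, or 60% relative to the cassette-free derivatives, in these strains under these conditions. Equivalently, excision increases diameter about 2.5-fold, from 20 to 50 mm. Give each isolate's paired difference with a confidence interval from the four experiments, and attribute the effect to the whole cassette rather than to mecA alone.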